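Some sugar chains in zebrafish eggs end in one galactose attached to another. Offer them bovine testis galactosidase, an enzyme used to reveal terminal galactose by clipping it off, and the cap stays put, although ordinary controls digest nicely. You would score the sugar as absent. A test proved on one version of its target can be blind to the next.

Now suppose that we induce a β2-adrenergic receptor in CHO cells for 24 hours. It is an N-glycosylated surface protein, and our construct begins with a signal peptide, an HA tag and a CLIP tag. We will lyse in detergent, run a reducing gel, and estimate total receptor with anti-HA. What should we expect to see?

Again we are trusting one recognition event across several versions of a molecule, and any version that fails it will look like empty space. The antibody is our enzyme, and mature receptor may be our capped chain. On a similarly tagged M3 receptor, anti-HA can miss the predominant mature, N-glycosylated form even when denatured. Don't assume that sugar blocks the antibody, because the mechanism is unknown. But do suspect that we will see a handsome, inducible band representing a minority of our receptor.

To find out, probe identical lysates with anti-HA and anti-SNAP/CLIP. Include cells given about 6 µM tunicamycin throughout induction. On the anti-SNAP/CLIP blot, that should replace the slow, mature band with a faster one. Unless the antibodies agree, take your total from anti-SNAP/CLIP, adding both bands and dividing by the loading signal.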